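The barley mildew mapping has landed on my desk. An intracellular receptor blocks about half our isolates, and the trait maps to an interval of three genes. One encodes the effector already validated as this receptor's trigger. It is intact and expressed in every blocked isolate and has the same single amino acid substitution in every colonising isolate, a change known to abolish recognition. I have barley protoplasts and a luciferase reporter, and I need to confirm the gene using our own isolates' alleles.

Is pairing alleles with the receptor sufficient here? It fails when colonising isolates still express a recognisable trigger, typically encoded outside the interval, and the mapped gene suppresses the response. That situation calls for adding candidates to receptor plus trigger and looking for rescue. Here the validated trigger is inside the interval, and its variation accounts for every isolate. Nothing is left for a suppressor to explain, so the usual pairwise assay is right.

I will clone both effector alleles without their signal peptides. Each protoplast preparation will receive receptor alone, receptor with each allele, each allele alone, and reporter alone, with neutral plasmid equalising total DNA. If the receptor lowers luminescence by itself, I will reduce its dose.

I expect the blocked isolates' allele to cut the signal only when the receptor is present, and the colonising allele to leave it near baseline. I will repeat this in independent preparations and check that both proteins accumulate. If that pattern holds, I will report ordinary loss of recognition.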